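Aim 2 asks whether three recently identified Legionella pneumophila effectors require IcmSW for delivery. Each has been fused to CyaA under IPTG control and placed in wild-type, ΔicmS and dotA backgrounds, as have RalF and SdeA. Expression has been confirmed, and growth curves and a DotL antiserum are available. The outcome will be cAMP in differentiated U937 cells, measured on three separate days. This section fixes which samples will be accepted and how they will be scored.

We will accept only cultures harvested in late exponential phase, with ΔicmS DotL still at wild-type levels. Hourly immunoblots of equal cell amounts will define this interval beforehand. Phase-matched stationary cultures are unsuitable because the mutant alone degrades DotL, the coupling protein, making independent effectors appear dependent. The transporter is already functional at the earlier time.

IPTG will be added in early exponential phase for approximately 2.5 hours, at a dose giving comparable fusion levels. This duration has not been optimized, so expression will be checked at every harvest. Induction will be moved forward if it threatens to overrun the interval. Equal numbers of washed bacteria will be spun onto the monolayers, and cAMP will be measured at one hour.

Each day's score will be (ΔicmS − dotA) / (wild type − dotA). A run is valid if RalF scores near one and SdeA far lower. Reduced RalF despite equal expression will trigger a repeat with younger cultures. Candidates consistently well below RalF in valid runs will be reported as adaptor dependent.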